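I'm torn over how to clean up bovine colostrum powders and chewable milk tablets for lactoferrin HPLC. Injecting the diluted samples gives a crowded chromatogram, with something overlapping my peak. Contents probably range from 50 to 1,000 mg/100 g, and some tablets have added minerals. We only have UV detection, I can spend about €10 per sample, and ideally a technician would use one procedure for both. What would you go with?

I'd use heparin affinity clean-up followed by reversed-phase HPLC for both. It removes most of the IgG, casein and whey proteins, and reusing columns should keep consumables within €10.

As a starting procedure:

- Grind several tablets or mix the powder well. Extract 0.5 g in 50 mL of phosphate buffer at the column supplier's recommended strength, around pH 7 to 8, for 30 minutes. Check the pH, as tablets can shift it.
- Centrifuge cold at about 10,000 g for 15 minutes and take the layer below the fat.
- Load 10 mL, or 2 mL for rich samples, staying within column capacity. Wash with 10 mL of buffer and elute with 4 mL containing 1 M NaCl.
- Run a 300 Å C4 column with a water and acetonitrile gradient containing 0.1% TFA, reading at 280 nm. Standards of 10 to 300 mg/L in elution buffer cover your range.

First spike a colostrum and your most mineral-rich tablet, aiming for 85 to 110% recovery. If either reads low, load less or extract twice and pool, especially below 100 mg/100 g. Failing that, try pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 together, to release the protein and sequester calcium, which hinders binding. Results vary between laboratories and products, so repeat both spikes before adopting it. Track column reuse with a control powder and blank elutions.

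If overlap persists, add 0.1 to 0.2 M NaCl to the wash, rechecking recovery, and flatten the gradient. Cation exchange cartridges are a cheaper alternative but need more development. Either approach can miss heat-denatured lactoferrin.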